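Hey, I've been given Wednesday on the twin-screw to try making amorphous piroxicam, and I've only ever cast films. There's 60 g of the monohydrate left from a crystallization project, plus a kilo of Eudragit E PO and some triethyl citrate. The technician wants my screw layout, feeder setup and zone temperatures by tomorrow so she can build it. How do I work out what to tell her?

Plan to dissolve the piroxicam in the polymer well below its melting point of about 200 °C, where it degrades. Assuming an 11 to 16 mm machine, ask for conveying elements, two kneading blocks (30° and 60°, then 60° and 90°), an open vent, and conveying to a 2 mm die. The vent matters because the monohydrate releases about 5% water.

Request a cooled throat, zones rising through 80 and 120 to 140 °C at the kneaders, and a 130 °C die. Start at 100 rpm, with one agitated twin-screw powder feeder delivering 0.2 to 0.3 kg/h, calibrated on your blend.

Before she builds it, run DSC on your monohydrate. Piroxicam may dehydrate straight to crystals, in which case keep this layout. An exotherm just after dehydration suggests a disordered, more easily dissolved state, which in a preblend can recrystallize before the polymer flows. If you see one, melt the polymer upstream and feed the undried hydrate from a second feeder just before a 90° kneading block, holding the melt from there onward within the dehydration range but below the exotherm, torque permitting.

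For the single feeder, sieve and blend 200 g at 10% drug, using 21 g of monohydrate, which leaves enough for a similar run near 20%. Skip the triethyl citrate unless torque is high, since it encourages recrystallization, but have some E PO premixed with 5% ready.

Today, heat pinches of blend between slides at 130, 145 and 160 °C for five minutes, and adjust the preblend's kneading zones to the lowest temperature that clears the crystals under crossed polars.

On Wednesday, start on plain polymer and aim for a transparent yellow strand, as amorphous piroxicam is naturally yellow. If crystals remain, slow the feed, then add 10 °C. If it foams, check the vent. Confirm by XRD and HPLC.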